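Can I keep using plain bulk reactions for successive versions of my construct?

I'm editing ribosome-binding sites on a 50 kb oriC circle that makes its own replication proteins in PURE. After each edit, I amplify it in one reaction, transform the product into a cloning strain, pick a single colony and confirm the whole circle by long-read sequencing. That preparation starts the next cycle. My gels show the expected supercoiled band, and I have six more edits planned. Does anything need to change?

Smaller circles probably arise during these reactions when a large circle breaks and is religated, and they accumulate when the mixed product is passed onward. Any that retain oriC can use the common pool of proteins and replicate faster than the parent. If you were pipetting unpurified product from one reaction into the next, I would suggest trying 8% dextran 200,000 to limit their formation over a short series.

Your workflow, however, goes through a single colony and a complete sequence check in every cycle. A shortened molecule either stays behind with the colonies you didn't pick or gives a clone that you reject. Its replication advantage therefore cannot build from one edit to the next, and the sixth cycle starts from verified material just as the first did.

Carry on with plain bulk reactions. You have no reason to add dextran or make emulsions for this job. Keep checking the size and sequence of each chosen clone, and freeze each confirmed version so that you can return to it if an edit fails.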